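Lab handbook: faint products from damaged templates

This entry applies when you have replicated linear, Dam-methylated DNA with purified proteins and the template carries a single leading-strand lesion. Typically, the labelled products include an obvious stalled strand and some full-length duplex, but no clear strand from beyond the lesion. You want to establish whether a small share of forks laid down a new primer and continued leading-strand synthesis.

Enrich for the single-stranded gap that re-priming leaves, which protects restriction sites. Skip this if restart strands are already visible.

1. Install unique sites for three duplex-specific enzymes, staggered from about 20 to 85 nucleotides past the lesion. This choice matters most. Lagging-strand daughters can survive the nearest cut and inflate apparent restart, while true gaps can outlast all three sites.

2. Keep several kilobases beyond the lesion. With only a few hundred bases, daughters unwound without restart comigrate with full-length DNA.

3. Make the expected strands clearly different in size. The stalled strand spans the origin-proximal cut to the lesion. The restart strand equals the lesion-to-end distance minus the gap.

4. Replicate with label and without ligation, so Okazaki fragments stay recognisable. Reduced salt with polymerase delta present may lessen contamination, although the reason is unknown.

5. Cut near the origin, because scattered start sites otherwise blur strand lengths. Electroelute full-length DNA from a native gel.

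6. Digest three aliquots with DpnI, which destroys unreplicated template. Add the nearest enzyme to one, the nearest two to another, and all three to the last. This varies the window without recloning.

7. Run each on a native gel and then a denaturing second dimension. Look within the resistant full-length band for stalled strands, restart strands and Okazaki fragments of a few hundred nucleotides. Never substitute a distant downstream cut, because lagging-strand daughters are duplex there too.

8. Select the shortest window that eliminates Okazaki signal and retains both leading-strand products. Report a lower bound, since gaps ending before the farthest site are destroyed.

9. Repeat with undamaged template and, separately, without an essential origin-firing factor. Both products must disappear. The second control excludes replication-independent labelling.

These distances have qualitative support from one yeast system. Repeat the digest series for any new primase, as very short gaps go undetected.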